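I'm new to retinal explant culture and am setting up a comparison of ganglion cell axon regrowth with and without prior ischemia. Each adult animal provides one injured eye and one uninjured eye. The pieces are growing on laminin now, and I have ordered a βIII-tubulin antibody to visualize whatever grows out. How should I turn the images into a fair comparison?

Most people would threshold the tubulin image and total the area outside the explant. That total can climb with no additional axons, because ischemia sends out more Müller cells and astrocytes, some of them tubulin-positive.

Order a GFAP antibody too, and co-stain. Blind to injury, count the thin, continuous fibers that have tubulin but no GFAP as they pass a line 200 µm from the edge. Neither distance nor shape reliably excludes glial processes alone. Keep axons that confocal sections show running along glia, and compare retinal averages within each animal.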